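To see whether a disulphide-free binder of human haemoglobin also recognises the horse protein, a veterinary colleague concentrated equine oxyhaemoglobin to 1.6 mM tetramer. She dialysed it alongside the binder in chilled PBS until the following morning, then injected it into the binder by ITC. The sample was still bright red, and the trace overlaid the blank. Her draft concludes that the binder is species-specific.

Concentrated oxyhaemoglobin can yield a flat trace with a real partner after overnight dialysis without reductant, even when chilled. Oxidised surface residues are the probable explanation, and colour would not reveal them. Her conclusion is therefore premature. She should start again with new proteins and include fresh 1 mM β-mercaptoethanol throughout dialysis, or promptly titrate binder into freshly gel-filtered haemoglobin at 20–40 μM. Because this effect is known from just one system, she should also compare the original and replacement horse samples using a protein known to bind them.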